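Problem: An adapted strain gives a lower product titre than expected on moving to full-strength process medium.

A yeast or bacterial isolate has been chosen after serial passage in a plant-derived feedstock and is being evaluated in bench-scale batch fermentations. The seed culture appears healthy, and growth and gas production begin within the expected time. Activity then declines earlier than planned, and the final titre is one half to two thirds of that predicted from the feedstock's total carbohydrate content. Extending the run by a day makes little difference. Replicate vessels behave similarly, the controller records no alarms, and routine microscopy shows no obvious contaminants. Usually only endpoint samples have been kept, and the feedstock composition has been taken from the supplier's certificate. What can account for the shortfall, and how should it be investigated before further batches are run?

The likeliest explanation is that the prediction is too high. Total carbohydrate includes oligomers and sugars the strain may not ferment, and the certificate may not describe the medium after sterilisation. Measure individual sugars in the starting medium and retained endpoints by HPLC, before and after mild acid hydrolysis (4% sulfuric acid, 121 °C, one hour, with recovery standards). If usable sugars are exhausted and yield on consumed sugar is normal, the fermentation is sound. Correct the prediction, or add enzymes to release more sugar.

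If usable sugar remains, suspect nutrient limitation, usually nitrogen, followed by pH drift or the combined effect of inhibitors and product. Divide a freshly stalled flask culture into an untreated control and portions receiving 5 g/L yeast extract, pH correction, 20 g/L glucose or an equal volume of water. Recovery with yeast extract calls for supplementation, and recovery with pH correction calls for tighter control. A response to glucose alone points to unusable or slowly used sugars. Recovery only on dilution suggests inhibition, best handled by detoxification, a lower loading or further adaptation at full strength.

If a xylose-engineered yeast leaves mainly xylose, check how it was passaged. Xylose is used last, so lean cultures that stall early may be selected only for survival and a quick start. If supplements don't help, re-evolve with 10 g/L yeast extract, restarting at OD600 0.1 or less once xylose is consumed, then screen isolates for residual xylose in process medium.

If sugar disappears but yield is low, check by-products, evaporation and assay recovery. Unexpected lactate warrants plating for contaminants.

In the next batch, freeze filtered samples at inoculation and every four to six hours, and run a defined medium control with matching sugars.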